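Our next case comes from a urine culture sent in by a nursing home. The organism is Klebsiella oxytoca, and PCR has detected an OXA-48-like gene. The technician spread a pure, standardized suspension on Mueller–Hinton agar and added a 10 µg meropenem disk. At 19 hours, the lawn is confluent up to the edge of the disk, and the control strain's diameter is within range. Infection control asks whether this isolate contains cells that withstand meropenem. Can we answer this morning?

Yes, we can. Think about when you would have to wait. An OXA-48-like producer with a clear overnight zone may hold survivors that are still too sparse to see as colonies. You would call that plate undetermined and incubate it to 40 hours beside a susceptible control.

Here, though, the lawn already touches the disk. There is no zone in which anything could emerge, so another day would add nothing. The culture is pure and the control is valid. Report meropenem resistance at 19 hours, and list the carbapenemase finding separately.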